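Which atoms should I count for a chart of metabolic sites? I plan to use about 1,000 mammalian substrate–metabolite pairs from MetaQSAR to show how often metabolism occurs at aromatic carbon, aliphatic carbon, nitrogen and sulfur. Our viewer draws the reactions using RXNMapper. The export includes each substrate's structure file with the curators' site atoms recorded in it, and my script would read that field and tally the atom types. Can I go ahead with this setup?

Yes. Your sites come straight from the curators, so the mapper has no influence on the chart.

The time to think about mappers is when you have only a substrate and a metabolite and must work out the site from their differences. A mapper pairs atoms across the reaction, and a script labels those that changed. In MetaQSAR, doing this with RXNMapper reproduces the experts' exact choice for roughly half of reactions. Maximum common substructure alignment, which finds the largest shared fragment, reaches about two thirds, and following it with chemical rules reaches more than 90%.

All those methods are attempts to recover the annotation already in your export. In your setup, RXNMapper only helps draw pictures, and nothing it produces enters the tally.

You can build the chart in the ordinary way:

1. Load each substrate together with its curated site field, retaining the file's atom order.
2. Look up the element of every listed atom and, for carbon, whether it is aromatic. Put anything outside your four categories into an "other" group.
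3. Choose the unit you want to count. To describe reactions, count each atom type once per reaction in which it is a site. To describe distinct positions, merge records for the same substrate so that an atom involved in several reactions is counted once.
4. Divide each count by the corresponding total of reactions or positions. Reaction percentages can sum to more than 100, because one reaction can involve several atom types.
5. Plot the proportions, and state in the caption which unit you used and that the sites are the database's expert annotations.

Leave the viewer as it is, read the curated field, and make your chart.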